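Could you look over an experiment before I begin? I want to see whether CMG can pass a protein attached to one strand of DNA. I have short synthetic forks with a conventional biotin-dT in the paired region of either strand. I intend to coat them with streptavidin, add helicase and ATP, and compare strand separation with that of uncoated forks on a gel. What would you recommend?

Rearrange the additions so that CMG binds naked forks in ATPγS, the roadblock goes on second, and ATP with excess biotin comes last. Precoating can lower unwinding by around half, seemingly because fewer helicases get on, which would look like failed passage. Run precoated and uncoated forks in parallel, and attribute inhibition unique to precoating to loading.

Choose traptavidin or a PEG4 linker as well. Streptavidin dissociates from conventional biotin-dT in paired DNA despite holding on to single strands, so test retention on the duplex, with free biotin and no helicase.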